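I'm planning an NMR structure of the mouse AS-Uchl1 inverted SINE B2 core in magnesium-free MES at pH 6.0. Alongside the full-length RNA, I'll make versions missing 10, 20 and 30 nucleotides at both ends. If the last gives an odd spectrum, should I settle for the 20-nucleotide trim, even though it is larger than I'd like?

No, keep shortening the 3′ end alone. In this RNA without magnesium, the 30-nucleotide trim disrupts native pairing, but further 3′ removal restores it, giving a core nearly 40 nucleotides shorter than your fallback. Approach that boundary in single steps, because going one nucleotide too far produces non-native signals. Superimpose every imino proton spectrum on the full-length one, using the same buffer, temperature and concentration, and accept only fragments with all core peaks and no new ones. Adjust the 5′ end separately, then use the shortest fragment whose imino NOESY also matches the parent's.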